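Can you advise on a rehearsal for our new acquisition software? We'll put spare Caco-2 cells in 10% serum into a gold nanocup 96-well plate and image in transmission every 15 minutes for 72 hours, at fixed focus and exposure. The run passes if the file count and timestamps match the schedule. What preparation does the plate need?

This looks like a case where the sample must lie snugly against a sensor to register. Where it doesn't, readings fall, and that misleads anyone who interprets their size. Caco-2 on bare gold can give weak signals in this way. For coverage measurements, 100 µg/mL polyethyleneimine and 20,000 cells per well can do better, although labs report mixed outcomes and you would need to verify it.

Your cells may well attach poorly, but your pass criterion never uses their signal. With focus and exposure fixed, a faint frame is taken and saved just as a strong one is. Use the plate uncoated, seed whatever cells you can spare, and start the run. Afterwards, count the files for each well and confirm the 15-minute spacing.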